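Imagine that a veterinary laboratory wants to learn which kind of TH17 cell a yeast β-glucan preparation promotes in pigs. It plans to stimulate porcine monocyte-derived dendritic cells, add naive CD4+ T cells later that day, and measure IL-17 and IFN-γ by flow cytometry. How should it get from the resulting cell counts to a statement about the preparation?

Begin with the counts. If B cells make both cytokines and A make IL-17 without IFN-γ, the co-producing share is p = B/(A + B). Total IL-17+ frequency is A + B divided by all live CD4+ T cells.

Next, consider what generates p. T cells respond to what the dendritic cells supply, and that changes after stimulation. In human monocyte-derived cells, release of active TGF-β requires MMP14 and interferon-induced integrin αvβ8. The active cytokine is undetectable for the first few hours and present by 24 h, and it restrains IFN-γ co-production.

Thus p depends on priming time as well as stimulus. With human cells given curdlan or heat-killed Candida albicans, p is near 75% after 3 h of priming and near 20% after 48 h. A single same-day culture cannot separate the two influences. The effect is unproven in pigs and with this preparation, so the human conditions serve as a starting point, with a check built in.

1. Make 48 h the main priming time, and prime control cells from the same animals for 3 h.
2. Wash all arms alike and co-culture 1:1 with naive T cells for five days.
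3. Include 3 h co-cultures supplemented with 20 ng/ml active TGF-β1.
4. Include 48 h co-cultures with anti-TGF-βRII, starting at 5 µg/ml and using an antibody that blocks the porcine receptor.
5. Calculate p and total IL-17+ frequency in every arm, then p(3 h) − p(48 h) for each animal.

A consistently positive difference shows that timing matters in pigs too. If added TGF-β1 lowers p and receptor blockade raises it, TGF-β dependence is confirmed in both directions. Lead the report with the 48 h result, place the 3 h control beside it, and attach the priming time to each claim about the preparation.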